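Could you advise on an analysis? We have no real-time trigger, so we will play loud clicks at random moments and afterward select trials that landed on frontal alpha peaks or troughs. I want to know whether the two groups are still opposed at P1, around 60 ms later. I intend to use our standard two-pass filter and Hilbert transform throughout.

Your groups could appear to merge even if correctly sorted. With phase-triggered sounds, two-pass filtering nearly aligns opposite conditions at P1, presumably by smearing evoked activity backward, whereas causal estimates stay nearly opposite.

Add a causal estimate at onset and P1. Fourier transform raw windows ending there, zero negative frequencies, double positive ones, apply a causal band-pass's complex response (0.75 to 1.25 times individual alpha), invert, and take the final angle.

Present both P1 separations by method, claiming neither as alpha's actual behavior. If both methods confirm your groups at onset, keep them.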